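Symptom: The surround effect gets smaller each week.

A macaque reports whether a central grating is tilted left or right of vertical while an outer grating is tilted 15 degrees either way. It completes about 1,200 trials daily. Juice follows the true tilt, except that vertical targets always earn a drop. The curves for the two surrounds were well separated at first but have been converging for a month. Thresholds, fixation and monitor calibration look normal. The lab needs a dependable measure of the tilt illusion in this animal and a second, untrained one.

Likely cause: The juice is teaching the monkey to correct for each surround. Free rewards at vertical do not prevent this, because the illusion still causes one-sided errors at nearby tilts. Shifting its criterion recovers that juice.

Fix: Score choices against estimated perceived vertical.

1. Establish steady, unbiased performance without a surround, then mix those trials with both surrounds.

2. Model all conditions jointly as Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), where x is target tilt, Φ is the cumulative normal and λ is the lapse rate. Each condition has noise S_c and perceptual shift P_c, while decision bias D is common to all. Fixing P_c at zero without a surround separates the two biases.

3. Assign gamma priors to S_c, a zero-mean Gaussian to D, and informative Gaussians to P_c, using the earliest sessions or other animals. Do not force the two shifts to be mirror images.

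4. Open each session at the prior means, and update after every trial once each condition has been shown.

5. Deliver juice for "right" when x exceeds the posterior mean of P_c, and for "left" when it is lower. Never add D to this boundary, or a response habit would go unpenalized. Center the tested tilts on the boundary where possible.

6. Between sessions, refit the priors hierarchically against settings such as eccentricity. Include daily variability in their predictive widths. Priors that are too tight bias the estimate, and loose ones make it noisy.

Verification: Beforehand, test recovery with simulated reward-learning agents, including priors misplaced by two standard deviations. Estimates should settle within a session. During training, subtract a time-independent model's prediction from each final estimate and regress the difference on session number. Drift toward smaller shifts suggests compensation.

Caution: The first monkey's existing compensation will be read as perception, so start the second on this rule. The fit requires unbiased neutral perception, a truly shared D, and estimation faster than criterion learning. Validation in animals is limited, and steady values can still be wrong.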